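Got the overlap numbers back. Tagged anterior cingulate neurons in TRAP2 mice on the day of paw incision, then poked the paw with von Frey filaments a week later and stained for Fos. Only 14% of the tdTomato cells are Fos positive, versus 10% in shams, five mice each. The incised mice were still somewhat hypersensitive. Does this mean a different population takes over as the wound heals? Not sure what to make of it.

No, these numbers don't show that a different population takes over. My best guess is that the assay is too insensitive to tell. Reactivation is often modest even when the same stimulus is repeated, and you compared two different experiences: surgery with hours of ongoing pain, then brief touch. Many tagged cells probably reflect anesthesia, handling and ordinary cingulate activity, while von Frey stimulation is a fairly weak driver of Fos. With five mice per group, 14% versus 10% could be either a real enrichment or noise.

Start with the images you have. For each mouse, divide the fraction of tdTomato cells that are Fos positive by the fraction of all neurons that are Fos positive, ideally using NeuN. If overall Fos is 5% in both groups, you have 2.8-fold versus 2-fold enrichment over chance. If it's 7% in incised mice and 5% in shams, the difference disappears. Plot individual mice with a confidence interval for the group difference, keeping layers and rostrocaudal levels matched.

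Then compare total counts. If incision didn't increase tdTomato labeling over sham, the tag may be mostly background, and I'd try giving 4-OHT several hours after surgery, once the anesthesia and handling responses have faded. The best delay for the cingulate is uncertain, so pilot two and five hours, looking for shams to approach mice given only 4-OHT while incised mice stay high. If Fos is low and similar in both groups, suspect the probe. Habituate mice to the mesh for three days, apply a fixed force, such as 0.4 g every 15 to 30 seconds for ten minutes, and perfuse 90 minutes after starting. Include unpoked mice to establish the baseline.

To test turnover directly, tag with that same stimulus on day one after incision, then probe separate groups on days four and ten, with matched shams. The early group shows how much overlap you can achieve, although some induction from residual 4-OHT is worth checking. I'd budget eight to ten mice per group, adjusted for your observed variance. Falling enrichment despite a comparable overall Fos response would support turnover, whereas a decline in both would more simply suggest recovery.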